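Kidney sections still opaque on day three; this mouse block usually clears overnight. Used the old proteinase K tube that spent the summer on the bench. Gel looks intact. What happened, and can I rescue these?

The proteinase K has most likely lost activity, and with the gel intact your chances of a rescue are good, since the RNA is anchored in it.

Replace the solution with fresh clearing premix and enzyme from a new tube, typically 50 µL per 5 mL for MERSCOPE. Warm the premix to dissolve any SDS, seal the dish and incubate overnight at 37 °C. Clearing by morning confirms the cause.

If they are still cloudy, refresh again and give them up to 24 hours at 47 °C, then return to 37 °C. Once they are transparent, check DAPI and polyT before committing to a run. If they stay opaque or polyT is weak, cut new sections. Either way, discard the old tube.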